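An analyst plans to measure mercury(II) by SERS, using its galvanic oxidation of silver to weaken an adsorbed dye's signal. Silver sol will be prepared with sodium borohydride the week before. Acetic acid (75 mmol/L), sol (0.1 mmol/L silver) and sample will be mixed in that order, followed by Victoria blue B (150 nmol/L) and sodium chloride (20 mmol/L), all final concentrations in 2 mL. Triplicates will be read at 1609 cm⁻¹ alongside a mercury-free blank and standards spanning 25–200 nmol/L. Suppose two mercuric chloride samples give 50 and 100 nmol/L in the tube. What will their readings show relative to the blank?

The 1609 cm⁻¹ band reports Victoria blue B sitting on enhancing silver, especially in the junctions formed when chloride aggregates the sol. Mercury(II) oxidises silver and deposits mercury on it, which should weaken both adsorption and enhancement. Without that reaction, I'd expect the samples to resemble the blank, since acid, salt and dye are matched and mercuric chloride adds negligible ionic strength.

Could leftover borohydride reduce the mercury first? It would take only tens of nanomoles per litre, so I can't dismiss it by dilution alone. However, borohydride hydrolyses substantially over a week, and the sol meets acetic acid at about pH 3 before the sample arrives. At that acidity, any remainder should disappear in well under a second. It is not a credible competitor.

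I also wonder whether there is enough mercury to notice against 100 µmol/L silver. If roughly a tenth of the silver is at the surface, these samples could cover only about 0.5–1% of it. But the signal comes from a small share of sites, the dye is itself only 150 nmol/L, and mercury reaches the silver before dye or chloride does. A measurable decrease is reasonable, though I wouldn't expect these numbers to predict its size.

Both samples should read below the blank, with 100 nmol/L giving the weaker signal. If the standards are linear over this range, its drop from the blank will be about twice that at 50 nmol/L, and both can be quantified from that calibration as planned.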